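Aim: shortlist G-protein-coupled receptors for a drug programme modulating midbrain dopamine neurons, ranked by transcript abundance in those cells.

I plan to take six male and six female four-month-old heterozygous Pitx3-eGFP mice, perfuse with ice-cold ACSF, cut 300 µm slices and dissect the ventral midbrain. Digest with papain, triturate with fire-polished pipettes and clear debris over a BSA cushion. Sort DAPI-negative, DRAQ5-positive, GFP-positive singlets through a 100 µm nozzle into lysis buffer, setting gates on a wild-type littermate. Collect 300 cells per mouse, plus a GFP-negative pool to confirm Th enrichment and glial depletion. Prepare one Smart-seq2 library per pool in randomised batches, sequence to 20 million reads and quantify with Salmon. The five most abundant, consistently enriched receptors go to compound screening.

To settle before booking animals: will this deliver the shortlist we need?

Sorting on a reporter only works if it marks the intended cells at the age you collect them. Will GFP alone still identify dopamine neurons after four-month-old tissue has been dissociated? Unequal survival could magnify any other labelled population, but reasoning only makes that a possibility. The rest comes from limited experimental evidence on this line: Pitx3-eGFP also labels neurons low in dopamine transporter (Dat), about half of them non-dopaminergic, and this small minority in tissue can become half or more of an adult sort. Poor survival of long-projecting dopamine neurons is the likely, unproven cause.

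The bias may differ in embryos or with other reporters, and it matters less when single cells are sequenced to discover types, because they can be separated afterwards. It does most harm when adult cells are dissociated, selected on GFP alone and pooled, as yours would be. Receptors from glutamatergic or GABAergic neurons could then reach your shortlist despite convincing Th enrichment.

Before booking, cross in a Dat-Cre-driven red reporter and collect 300 double-positive cells per mouse, noting that this omits Th-positive, Dat-low subtypes. Validate the gate on one plate of single cells by checking co-expression of Th, Slc18a2 and Slc6a3.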